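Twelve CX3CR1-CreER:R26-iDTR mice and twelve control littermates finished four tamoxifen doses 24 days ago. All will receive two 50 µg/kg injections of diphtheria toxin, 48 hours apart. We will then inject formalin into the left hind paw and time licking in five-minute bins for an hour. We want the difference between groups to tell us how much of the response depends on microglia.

Give formalin three days after the second toxin injection. This choice follows from how cells acquire and lose toxin sensitivity.

Tamoxifen permanently switches on the toxin receptor in CX3CR1-expressing cells. Rapidly replaced populations, such as monocytes, become insensitive during the wait. Microglia and dorsal root ganglion macrophages persist, so both are killed.

For each tissue, define R = cell density after ablation ÷ control density. A licking deficit can arise from low R in either cord or ganglion. On day 1 both are probably low, leaving one measurement with two explanations.

Separating them requires R(ganglion) ≈ 1 and R(skin) ≈ 1 while R(cord) stays small. Ganglia refill by day 3 and the cord remains depleted through day 4, making day 3 the earliest solution. These kinetics are thinly documented, so pilot them before toxin and on days 2–4.

Behaviour cannot supply R, since macrophage loss can also reduce phase two alone. Measure it in the tested mice, using Iba1 for cord and ganglia and F4/80 for paw skin. Even ideal ratios establish neither normal macrophage function nor a spinal rather than brain mechanism.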